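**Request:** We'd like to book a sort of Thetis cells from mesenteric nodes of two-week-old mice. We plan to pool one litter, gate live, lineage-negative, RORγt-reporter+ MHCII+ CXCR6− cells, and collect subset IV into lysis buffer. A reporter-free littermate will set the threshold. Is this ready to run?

**Reply:** I checked whether your parent gate demands anything your targets might lack, since a fixed expectation can exclude real but atypical cases. Blots trimmed to claudin-23's predicted size can lose the protein that way, probably because it travels in larger assemblies.

For that to happen here, the wanted cells would have to be too dim for the reporter gate. Subset I often are: 40–50% are missed in these nodes, mostly beyond rescue by fate mapping, so their total is counted as lineage-negative, MHCII-high, NCAM1+ cells regardless of RORγt.

You are collecting subset IV, however, which expresses more RORγt and is properly captured by the conventional gate. Go ahead as written. Set the threshold on the littermate, keep reporter+ MHCII+ CXCR6− cells, and sort subset IV from them.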